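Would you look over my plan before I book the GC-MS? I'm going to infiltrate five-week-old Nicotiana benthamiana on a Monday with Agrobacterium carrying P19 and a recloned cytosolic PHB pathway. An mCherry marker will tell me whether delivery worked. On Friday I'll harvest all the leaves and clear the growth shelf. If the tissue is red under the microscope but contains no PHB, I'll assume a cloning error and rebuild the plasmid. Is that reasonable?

I wouldn't rebuild on that result. Friday is day 4, which suits mCherry, but a functional cytosolic PHB pathway can have no detectable polymer at that stage. How often this happens is poorly documented, so an early sample is still worth taking. Just don't clear the shelf.

On Saturday, day 5, sample a few leaves and go back into the other infiltrated leaves with the same strains at the same densities. Harvest those on day 13, the Sunday of the following week. This routine gives measurable PHB, though your plasmid's output could alter the timing. Slow accumulation might explain it, as might better delivery from the second round, so don't cut either part.

Your no-pathway controls need both rounds too. Look at the plants daily and bring the harvest forward if leaves are dying. You can also stop early if the first samples contain quantifiable polymer.

Book the instrument for after day 13, and include a PHB-spiked leaf. Go back to the plasmid only if the spike is detected and the late samples are still empty.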